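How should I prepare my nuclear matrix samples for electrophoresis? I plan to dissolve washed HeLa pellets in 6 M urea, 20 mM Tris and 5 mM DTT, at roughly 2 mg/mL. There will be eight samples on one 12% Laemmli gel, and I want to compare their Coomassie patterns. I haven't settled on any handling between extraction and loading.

A concentrated denaturant is going into a detergent-based separation, so it is worth asking how they interact. Trouble arises when the additive precipitates the detergent or brings enough ions to upset stacking. Guanidinium chloride does both, which is why loading it directly calls for matching samples at about 3 M, then pausing to flush the wells and change the buffer.

Your denaturant is urea, which is uncharged and doesn't precipitate dodecyl sulfate. Add one volume of 5× Laemmli buffer to four of extract, and leave it at room temperature, as is usual with urea, to limit carbamylation. Load equal protein amounts and run straight through.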